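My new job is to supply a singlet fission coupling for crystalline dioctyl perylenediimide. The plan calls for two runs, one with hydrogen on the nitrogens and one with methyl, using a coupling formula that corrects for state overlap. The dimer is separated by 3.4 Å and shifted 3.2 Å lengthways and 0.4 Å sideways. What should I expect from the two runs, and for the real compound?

Nonorthogonal states could contaminate the coupling, but the overlap correction deals with that.

What strikes me is that both models end before the chain reaches the next molecule. Two approximations that omit the same thing can agree beautifully and be equally wrong. With these shifts, the octyl hydrogens are likely to come close to the partner's π system, and neither cap recreates that approach.

So I expect nearly identical excitation energies and similar couplings, which would tempt me to report convergence. The real compound's coupling could nevertheless differ by up to a factor of about two, probably because of those missing contacts. I can't tell from the geometry whether it would be larger or smaller, and either error could misplace this crystal among other packings.

I need a model with ethyl or longer. I'll locate the close atoms in the untrimmed dimer and cut beyond them, keeping the crystal torsions, shifts and separation. Then I'll run that model and the full dioctyl pair at the same affordable level. If their couplings agree, I'll use the shorter model for the final value. Otherwise I'll add a carbon and compare again.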